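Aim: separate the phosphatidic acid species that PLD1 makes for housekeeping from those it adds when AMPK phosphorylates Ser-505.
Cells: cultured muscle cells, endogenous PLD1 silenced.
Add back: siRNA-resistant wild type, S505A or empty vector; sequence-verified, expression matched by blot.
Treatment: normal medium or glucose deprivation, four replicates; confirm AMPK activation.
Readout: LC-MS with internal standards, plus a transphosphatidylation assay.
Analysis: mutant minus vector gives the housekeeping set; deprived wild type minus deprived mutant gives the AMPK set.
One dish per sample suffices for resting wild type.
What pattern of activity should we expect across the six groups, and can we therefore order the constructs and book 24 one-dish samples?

If Ser-505 is purely an AMPK switch, both vector groups should be low, resting wild type and resting S505A should sit together above them, and deprivation should raise wild type while leaving the mutant roughly unchanged. Vector could rise somewhat too, through PLD2 or residual PLD1, and diacylglycerol kinases and acylation will supply background phosphatidic acid throughout.

Both of your subtractions depend on that equality at rest, though, and nothing in the plan establishes it. Sequencing rules out a stray mutation and the blot rules out unequal abundance, but neither shows that the mutant works normally. Ser-505 lies around the start of the regulatory loop, away from the catalytic motifs, which gives some hope. Still, resting cells have some AMPK activity, so basal output may itself depend on this phosphorylation, and the substitution could also alter localization or responses to other activators.

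Suppose S505A is nearly inactive at rest. Mutant minus vector would then give almost no housekeeping set, while deprived wild type minus deprived mutant would contain nearly everything PLD1 makes, all credited to AMPK. Even a partial loss would misassign species. It would also undermine your sample size, since one dish is known to suffice only for resting wild type, and you would be seeking a smaller difference against the same background. Confirming AMPK activation cannot help with that, and transphosphatidylation run alongside the lipidomics would reveal it only after the samples were spent.

So order the constructs, but hold the booking until you have run your transphosphatidylation assay on resting wild type, S505A and vector, in replicate at matched expression. If the mutant is close to wild type and clearly above vector, book the 24 one-dish samples. If it is substantially weaker, drop it as the housekeeping reference and book with revised contrasts: resting wild type minus vector for housekeeping, and the deprivation response in wild type beyond that in vector for the induced set. That set would then need AMPK inhibition or knockdown before you could attribute it to AMPK.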